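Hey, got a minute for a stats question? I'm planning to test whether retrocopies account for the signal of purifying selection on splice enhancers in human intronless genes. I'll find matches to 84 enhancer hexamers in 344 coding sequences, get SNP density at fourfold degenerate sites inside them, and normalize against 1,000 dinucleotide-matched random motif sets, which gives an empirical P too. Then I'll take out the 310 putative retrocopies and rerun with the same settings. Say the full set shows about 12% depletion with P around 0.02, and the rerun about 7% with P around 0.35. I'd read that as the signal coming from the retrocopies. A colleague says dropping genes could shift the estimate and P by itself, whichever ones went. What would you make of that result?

Let's start with what P responds to: both the depletion and the number of SNPs available to measure it. Removing 310 of 344 genes leaves 34, so with similar gene lengths our noise grows by about the square root of ten, or threefold.

Taking P as one-sided, 12% at 0.02 implies a standard error of roughly 6 percentage points. For 34 genes, that becomes roughly 19. The random motif sets face the same shortage of SNPs, so their distribution widens too.

Now suppose retrocopies aren't special and every gene has the same 12% depletion. We'd expect the rerun to give P around 0.25, with estimates easily ranging from 7% enrichment to 30% depletion. Getting 7% and 0.35 would be entirely ordinary.

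So your colleague is right, and this result wouldn't show that the signal comes from retrocopies. They supply most of the data, but the remaining genes could be just as constrained. We should compare the rerun with many random 34-gene subsets matched for site count, and estimate the difference between the 310 and the 34 directly, bootstrapping genes. That interval will probably span zero widely, so settling it needs more non-retrocopy genes or denser polymorphism data.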